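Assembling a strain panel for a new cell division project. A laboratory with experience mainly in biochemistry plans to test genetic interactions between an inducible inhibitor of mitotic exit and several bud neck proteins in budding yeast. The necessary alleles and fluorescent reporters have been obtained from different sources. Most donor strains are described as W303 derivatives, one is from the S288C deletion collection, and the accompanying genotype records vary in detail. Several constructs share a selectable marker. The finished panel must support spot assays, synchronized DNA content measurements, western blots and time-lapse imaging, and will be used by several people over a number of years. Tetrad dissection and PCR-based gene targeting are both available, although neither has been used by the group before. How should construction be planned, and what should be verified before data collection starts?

Build everything in one verified W303 parent and its isogenic partner of opposite mating type, treating the donors mainly as sources of DNA. Hidden background differences can otherwise look like genetic interactions. Allow three to four months.

1. Genotype the parents. W303 stocks vary at BUD4, RAD5 and sometimes SSD1. BUD4 matters most here because the common W303 frameshift destabilizes split septin rings. Repairing it helps imaging, but when mitotic exit signalling is weakened, a suppressor may restore timely division only with the truncation. Use ADE2 to reduce autofluorescence and MATa final strains for alpha factor synchronization.
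2. List every genotype and assign markers first. Include wild type, inhibitor alone and each neck mutant with and without it. Plan each with both BUD4 and the native frameshift, since not every interaction will depend on the allele. Don't substitute a bud4 deletion, which can itself let septins clear. Resolve clashes by swapping among kanMX, natMX and hphMX, or follow shared markers by PCR.
3. Move alleles by transformation. Amplify the S288C deletion with 200 to 300 bp flanks, since even repeated backcrossing leaves linked DNA. Make potentially sick mutants in a diploid to limit suppressors.
4. Integrate the inhibitor once, confirm copy number by qPCR, and cross that locus into everything else.
5. Practise dissection on a wild-type diploid, ideally with a yeast geneticist for an afternoon. About 20 tetrads suit two or three unlinked loci. Keep two or three independent isolates per genotype.

Before collecting data, verify the following:

1. Confirm both junctions and loss of the wild-type copy by PCR, and sequence tags, point mutations and the BUD4 frameshift site.
2. Check 2:2 segregation, mating type, ploidy by flow cytometry, and growth on glycerol to exclude petites.
3. Confirm healthy uninduced cultures, and comparable induction by western blot. For a GAL promoter, grow in 2% raffinose and add 2% galactose.
4. Compare tagged and untagged strains for growth, morphology and DNA profiles in the mutant backgrounds, where otherwise harmless neck tags can cause defects. If one does, tag a different protein.

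Freeze master and working stocks in 15% glycerol at -80°C immediately, recording parentage and verification in one shared database. Pilot one interaction through all four assays with each BUD4 allele before building the rest. Score septin clearance, ring constriction, completed division and growth separately, since rescue of one does not guarantee the others.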